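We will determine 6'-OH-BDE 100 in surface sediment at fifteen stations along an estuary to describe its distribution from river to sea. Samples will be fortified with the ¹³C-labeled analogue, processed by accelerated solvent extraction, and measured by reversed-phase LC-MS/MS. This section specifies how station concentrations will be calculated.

Sediment processed this way yields two peaks for both the native congener and its label: the parent and a slightly earlier companion. Although this knowledge comes from just one laboratory's practice, we will include both, because parent-only integration omits associated signal.

Each injection's labeled trace will define the two windows. For samples and calibrants alike, we will divide summed native area by summed labeled area. Pre-extraction spikes will measure relative recovery, expected to remain near half. Every station will be reported with its summed-area concentration and batch recovery.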